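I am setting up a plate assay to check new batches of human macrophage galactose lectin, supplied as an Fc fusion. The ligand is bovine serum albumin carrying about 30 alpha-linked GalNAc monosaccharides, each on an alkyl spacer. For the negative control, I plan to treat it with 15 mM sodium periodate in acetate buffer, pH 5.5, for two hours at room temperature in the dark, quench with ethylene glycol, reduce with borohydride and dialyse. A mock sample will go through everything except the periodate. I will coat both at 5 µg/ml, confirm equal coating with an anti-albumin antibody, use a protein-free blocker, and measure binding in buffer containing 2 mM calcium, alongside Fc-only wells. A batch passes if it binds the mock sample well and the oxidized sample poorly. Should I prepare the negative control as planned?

Your control depends on whether periodate destroys the part of GalNAc that the lectin recognizes. Macrophage galactose lectin holds the sugar by coordinating its 3- and 4-hydroxyls to a calcium ion. In a GalNAc glycoside, those are the only free hydroxyls on adjacent carbons, so that is exactly where periodate cuts. The acetamido group survives, but the ring opens and the geometry needed for binding is lost. Borohydride then reduces the aldehydes to alcohols, which prevents them from capturing your lectin covalently.

Could enough sugar escape to matter? A dimeric Fc fusion can bind well to a partly depleted surface, so the reaction needs to go nearly to completion. These hydroxyls are cis, which favours cleavage, and 15 mM for two hours at room temperature is well beyond the mild treatment used to oxidize sialic acid selectively. If your conjugate were at 1 mg/ml, it would supply roughly 0.4 mM sugar, leaving periodate in more than thirtyfold excess. There are also no resistant inner residues to bind, because each sugar sits alone on an alkyl spacer and albumin is not normally glycosylated.

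The carrier will change a little. Periodate can oxidize methionine, and the quench produces formaldehyde, which can methylate lysines during reduction. Your mock will not reproduce those changes. However, the lectin recognizes the sugar, so protein damage would mislead you mainly by reducing coating, and your anti-albumin measurement checks that. The protein-free blocker introduces no glycoprotein ligands, the Fc-only wells reveal binding through the tag, and 2 mM calcium supports normal recognition.

I therefore expect a good batch to bind the mock strongly and the oxidized sample at close to background, and I am confident of that because the chemistry removes the very feature that binding requires. An inactive batch would bind neither, while a nonspecifically sticky one would bind both, so your rule would reject each. Even incomplete oxidation would tend to fail a good batch instead of passing a bad one. Prepare the negative control as you have planned.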